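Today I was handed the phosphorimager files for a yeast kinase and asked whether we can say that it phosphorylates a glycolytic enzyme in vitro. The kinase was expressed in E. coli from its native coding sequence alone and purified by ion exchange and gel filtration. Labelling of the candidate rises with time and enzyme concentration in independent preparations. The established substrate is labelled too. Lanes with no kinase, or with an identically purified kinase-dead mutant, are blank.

Is there any reason to distrust the straightforward reading? I would hesitate if the activity had been seen only with a fusion, particularly GST. Such preparations can accept extra substrates while looking normal on the established one, and a dead mutant does not expose the difference. That is when I would remove or exchange the tag and compare both substrates.

This protein, though, was made from its native coding sequence and purified by conventional chromatography. It never carried a tag, so the labelling already comes from untagged enzyme and I need no further constructs.

I can read the controls in the ordinary way. The blank without kinase shows that the candidate preparation does not label itself. The blank mutant lane argues against a co-purifying bacterial activity. I will subtract background, take rates from the linear part of each time course, and express the candidate's rate relative to the established substrate's.

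My report will say that the kinase directly phosphorylates the glycolytic enzyme in vitro. Whether it does so in living yeast remains a separate question.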